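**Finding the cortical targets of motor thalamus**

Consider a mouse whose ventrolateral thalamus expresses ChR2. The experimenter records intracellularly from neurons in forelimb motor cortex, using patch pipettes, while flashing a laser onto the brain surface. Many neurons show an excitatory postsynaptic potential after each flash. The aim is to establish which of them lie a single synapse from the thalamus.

Apply tetrodotoxin by itself to the surface at 1 mM, after recording baseline responses to flashes of about 20 mW. Verify that the neuron cannot fire, then deliver identical flashes. A persisting potential indicates monosynaptic input, since polysynaptic transmission requires spikes. Slice practice would suggest adding 4-aminopyridine, but with strong light in vivo, direct release continues without this convulsant. The thousandfold lower slice dose of tetrodotoxin may leave relays active.

Next, compare baseline latencies between persisting and abolished responses. A clear boundary, typically near 5 ms, identifies connected neurons in later drug-free recordings with matching illumination.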